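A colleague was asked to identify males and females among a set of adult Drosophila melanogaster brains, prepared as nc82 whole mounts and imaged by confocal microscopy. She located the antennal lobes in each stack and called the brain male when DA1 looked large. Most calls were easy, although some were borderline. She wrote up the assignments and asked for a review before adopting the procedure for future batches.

The strongest sex differences in these images lie in protocerebral regions that cross traditional compartment boundaries. Taken together, male-enlarged regions are roughly 40% bigger in males, which puts the sexes about six standard deviations apart if their spreads are similar. Ideal accuracy at separation d is Φ(d/2), where Φ is the standard normal cumulative distribution, so over 99% is attainable. Using DA1 alone discards most of this evidence, although it is visible in raw slices. She should rescore as follows.

1. Confirm even staining, which takes two to three days at 4°C in each of the primary and secondary antibodies.
2. Train on separate brains of known sex, comparing individual slices at equivalent depths.
3. Look first for male expansion of the ring around the mushroom body peduncle, the arch over the central complex, and the lateral junction connecting them. Then examine the pars intercerebralis region at the dorsal midline.
4. Treat larger DA1 glomeruli and medial gamma lobe tips as corroboration. Give little weight to female-enlarged regions, whose differences are smaller and less consistent.
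5. Take a blind test on fresh known specimens. Errors should be rare. If they are not, check landmarks, dorsal damage and antibody penetration.

To automate future batches, she can nonrigidly register about 40 brains per sex to a template averaged from both sexes. She should compare Jacobian determinants, which measure local volume, with voxelwise t tests, setting the threshold by permutation for a brain-wide error rate of 0.05. Total volume inside the male-enlarged mask then provides the classifier, which needs validation on independent brains.

Support for visual scoring comes from one laboratory and does not extend to untrained observers, poor stains, other species or any single cue. The calls also describe sexual differentiation rather than chromosomes, since females mutant for transformer or expressing male Fruitless look male.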